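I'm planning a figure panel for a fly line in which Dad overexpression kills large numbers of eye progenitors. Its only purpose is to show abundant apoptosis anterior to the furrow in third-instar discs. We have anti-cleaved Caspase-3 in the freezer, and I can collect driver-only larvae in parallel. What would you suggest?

Most people would reach for the Caspase-3 antibody, and here that is the right choice. It labels strong induced death clearly.

The choice of marker needs more thought when a claim concerns natural death in normal discs. Caspase-3 can look blank there while cleaved Dcp-1 shows a band ahead of the furrow, though that contrast is only qualitative and results vary enough between labs to need a local check. Your panel is solely about abundant death caused by Dad, so it doesn't depend on detecting that band.

Dissect and fix the Dad and driver-only discs together, and stain both with anti-cleaved Caspase-3, starting at 1:500. Add a counterstain that lets you locate the furrow. Take confocal stacks at identical settings, and display maximum projections with the same brightness range. Look for strong anterior labeling in the Dad discs, well above the control.

Go ahead with the antibody you have, and describe that labeling as apoptosis induced by Dad overexpression.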